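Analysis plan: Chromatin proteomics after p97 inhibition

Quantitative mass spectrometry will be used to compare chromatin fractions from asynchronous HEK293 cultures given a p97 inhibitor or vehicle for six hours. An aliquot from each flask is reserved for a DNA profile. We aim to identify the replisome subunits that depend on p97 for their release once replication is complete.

Interpretation will depend on showing that cells kept replicating. This treatment may stop all phases simultaneously, leaving the aliquots looking normal while stalled forks contribute replisome peptides. We will therefore pulse companion flasks with EdU before dosing, wash, and measure DNA in undivided labelled cells at zero, three and six hours. We will compare their DNA gain, scaled to the distance between the G1 and G2 peaks. If vehicle cells advance further, enriched subunits will remain unconfirmed candidates until LRR1 or UBXN7 depletion reproduces their retention.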